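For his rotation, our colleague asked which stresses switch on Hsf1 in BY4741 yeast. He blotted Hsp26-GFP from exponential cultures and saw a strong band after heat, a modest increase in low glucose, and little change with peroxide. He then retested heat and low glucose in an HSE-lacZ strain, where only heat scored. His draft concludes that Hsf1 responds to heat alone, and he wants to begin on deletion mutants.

Data like these can arise when each reporter sees only some of the stresses that activate Hsf1. Tagged Hsp26 and Btn2 can reveal starvation while hardly reacting to peroxide, and a synthetic heat shock element (HSE) driving lacZ can have the opposite preference. Heat induces them all, which hides the difference. His procedure never showed peroxide to lacZ, and it let lacZ veto starvation.

The cause of these preferences is unproven and not every lab sees them, so he should map them himself. He needs all three reporters at OD600 0.2-0.8, each exposed to every stress over a range of doses and times. That range should include 3 mM peroxide for 30 minutes and several hours in 0.05% glucose, with mocks transferred into 2%.

For each pairing, he should calculate fold induction as treated signal over matched mock. Any repeatable increase stays on the list, and mutating the responding promoter's HSEs then tests Hsf1 dependence. Only afterward should he score deletions, using the reporter that works for each stress. The conclusion should come out of the draft meanwhile.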